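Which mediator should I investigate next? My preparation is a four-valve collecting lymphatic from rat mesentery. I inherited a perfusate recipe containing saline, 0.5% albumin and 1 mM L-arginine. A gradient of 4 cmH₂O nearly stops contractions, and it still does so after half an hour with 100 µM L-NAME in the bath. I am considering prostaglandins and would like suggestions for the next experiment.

Best answer: You have not excluded nitric oxide yet. Arginine is the substrate for its synthesis and competes with L-NAME, so your perfusate often allows inhibition to survive that dose. Increasing L-NAME to 1 mM is a poor fix, since it progressively weakens contractions even without flow.

Simply omitting arginine will probably remove your response too. Without it, healthy segments with three or four valves rarely react to gradients this small. Their resistance is thought to keep shear too low, although that has only been inferred. Most two-valve segments need no supplement, so do this:

1. Flush the lines and mount new two-valve vessels in arginine-free albumin saline.
2. Confirm on your own equipment that they slow through inlet/outlet steps of 3/3, 4/2 and 5/1 cmH₂O, lasting two minutes apiece.
3. Allow up to ten minutes at 3/3, keeping vessels that regain at least 75% of their amplitude.
4. Bathe them in 100 µM L-NAME for 20–30 minutes and repeat the steps.

Pursue other mediators if inhibition survives this test. Label your existing responses as arginine-enhanced.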